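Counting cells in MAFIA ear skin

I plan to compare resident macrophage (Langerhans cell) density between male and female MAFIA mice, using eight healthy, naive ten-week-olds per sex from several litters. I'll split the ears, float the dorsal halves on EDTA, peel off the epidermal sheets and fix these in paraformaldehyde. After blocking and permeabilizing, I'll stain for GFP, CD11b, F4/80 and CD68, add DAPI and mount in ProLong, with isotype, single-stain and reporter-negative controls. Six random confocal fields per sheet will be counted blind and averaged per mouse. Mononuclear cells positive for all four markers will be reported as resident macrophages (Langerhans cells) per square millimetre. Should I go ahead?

These four markers identify a myeloid phenotype, and none is unique to Langerhans cells. GFP in MAFIA mice reports Csf1r promoter activity, and dermal macrophages and some monocyte-derived cells can also carry CD11b, F4/80 and CD68. In whole ear skin, you could get plenty of positive cells even if Langerhans cells were absent.

Your preparation supplies the missing specificity. Peeling the epidermis leaves dermal macrophages behind, and in healthy, naive adults Langerhans cells are essentially its only myeloid population. The other main resident leukocytes, dendritic epidermal T cells, have a branched shape but should fail your marker combination. Adherent dermal scraps should be recognizable by their depth and texture under the confocal. Recruited monocytes would matter in inflamed ears, but there is little reason to expect them here, so langerin staining would add little. The MAFIA depletion construct also needs its dimerizer drug, which these mice have not received.

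Hair and keratin autofluorescence, nonspecific antibody binding and spectral bleed-through could imitate multiple positivity. Your reporter-negative, isotype and single-stain controls address those, and requiring a DAPI-stained nucleus excludes most debris.

Conversely, demanding all four markers could miss dim cells. However, adult Langerhans cells are expected to express all four, antibody staining boosts the GFP signal, and permeabilization exposes the largely intracellular CD68. EDTA separation also avoids the loss of surface epitopes that proteases can cause. Some undercounting is possible, but nothing here suggests that it would favour one sex, particularly with age and ear surface matched.

I would go ahead as planned. I am fairly confident that the cells you count will be Langerhans cells, and that the risk of misidentification distorting the comparison is low.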